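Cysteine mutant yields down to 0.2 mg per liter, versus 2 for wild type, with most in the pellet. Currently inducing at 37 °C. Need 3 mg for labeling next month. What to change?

Lower the induction temperature first. With most of the protein in the pellet, the mutant is probably expressing well but misfolding. Grow at 37 °C to an OD600 of about 0.6, cool the flasks to 18 °C for 30 minutes, then induce for 16 to 20 hours with 0.1 to 0.2 mM IPTG, assuming a T7 or lac system.

The new cysteine may also form stray disulfides after lysis. Unless the protein needs native disulfides, keep 0.5 to 1 mM TCEP in the lysis and purification buffers, and work cold with about 300 mM NaCl and 10% glycerol. Dimers or ladders that appear only on a nonreducing gel point to this problem.

Before scaling up, run 50 mL cultures at 18 and 25 °C alongside wild type, and compare soluble and pellet fractions on a gel. If you recover 1 mg per liter, grow 6 liters, since labeling and cleanup can easily cost a third to a half of the protein. Terrific Broth often gives several times the cell mass of LB, so even a modest gain in solubility could be enough.

If it stays insoluble in the cold, the substitution itself is probably destabilizing. Move the cysteine to an exposed, nonconserved serine or alanine nearby, and order primers for two or three such sites now so that the fallback costs only a week. If the position is essential, try GroEL/GroES coexpression or a cleavable MBP or SUMO fusion. I would leave refolding until last, unless wild type is known to refold. Brute force is also possible, as 15 liters at your present yield gives 3 mg before labeling.

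Finish with size exclusion and label promptly, or flash freeze aliquots with reductant present. Desalt just before adding a maleimide, because even TCEP reacts with it.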